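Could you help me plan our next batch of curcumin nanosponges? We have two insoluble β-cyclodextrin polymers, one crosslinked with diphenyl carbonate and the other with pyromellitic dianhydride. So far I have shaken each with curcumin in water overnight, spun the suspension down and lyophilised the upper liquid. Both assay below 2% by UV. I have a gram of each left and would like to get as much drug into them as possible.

The change most likely to help is getting all the curcumin into solution. Water favours cavity binding but leaves nearly all this drug as crystals, and your work-up discards whatever loaded polymer settles. An ethanol soak followed by filtration may give around ten times more loading, though that needs confirming for each drug.

1. Wet a little of each polymer with absolute ethanol. Drop any that dissolves or becomes sticky, which is a particular risk with pyromellitic esters.
2. Aim for 10 mg/mL curcumin. If crystals persist, dilute until clear or try another volatile solvent that the polymer tolerates.
3. Add 5 mg/mL carrier and stir at room temperature for 48 hours, protected from light. Set up water and 50% ethanol alongside.
4. Collect every solid by filtration and dry at 25 °C for about three days.
5. Sonicate 20 mg in 10 mL ethyl acetate for an hour, stir overnight and read the absorbance. Report drug per 100 mg of carrier.

Take the best product forward if, compared with a matching physical mixture, it shows no crystals, altered infrared bands, broader solid-state NMR signals and no release burst.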